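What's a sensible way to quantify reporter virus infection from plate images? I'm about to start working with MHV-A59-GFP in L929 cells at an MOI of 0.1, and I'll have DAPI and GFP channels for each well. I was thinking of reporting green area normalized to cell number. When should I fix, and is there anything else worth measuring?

Best answer: Fix at roughly 20–24 hours, when GFP peaks and before death surges. Also count syncytia from DAPI only, as very tight bunches of nuclei over 40 μm wide. Some have no GFP, so your score would skip them. How many you'd miss is anyone's guess, and a dark bunch could just be a clump, so compare with uninfected wells at the same density. If you find hardly any, stick with your plan. If there are lots, specifically in infected wells, report that count as well.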